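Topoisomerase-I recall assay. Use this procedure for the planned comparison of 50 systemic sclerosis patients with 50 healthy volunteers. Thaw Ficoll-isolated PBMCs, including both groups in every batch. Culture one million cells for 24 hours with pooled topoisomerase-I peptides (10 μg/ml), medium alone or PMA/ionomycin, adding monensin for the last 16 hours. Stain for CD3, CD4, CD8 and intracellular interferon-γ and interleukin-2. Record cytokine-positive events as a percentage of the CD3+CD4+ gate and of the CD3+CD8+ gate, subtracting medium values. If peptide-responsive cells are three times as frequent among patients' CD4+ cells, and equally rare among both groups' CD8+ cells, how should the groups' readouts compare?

Let's follow a responsive cell from blood to the final percentage. It first has to survive Ficoll separation, freezing and thawing. We will lose some cells, but losses only distort the comparison if responders are selectively lost more in one group. Including both groups in every batch spreads handling effects evenly, and nothing given suggests a large selective loss.

Our cell then meets peptide and makes cytokine. Whatever it secretes in the first eight hours escapes, while monensin retains much of what follows. Cells that stop early, die or make other cytokines go uncounted. That lowers the absolute frequencies, but a similar detection fraction in both groups cancels in the ratio. PMA can lower surface CD4, although that affects our positive control and does not enter the peptide-minus-medium calculation.

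Next our cell lands in a gate. Could different CD4-to-CD8 proportions create a false difference? They could if we divided by all T cells or PBMCs, but we divide CD4 responders by CD4 cells and CD8 responders by CD8 cells. Halving a donor's CD4 count halves numerator and denominator together, costing us precision without shifting the percentage.

Finally, we subtract the medium value, which removes spontaneous production, including any higher baseline in patients. Rare responders may leave individual values near zero or negative. We should keep those values, because clipping them would inflate the low control mean and compress the ratio.

We should expect the patients' mean background-subtracted CD4 percentage to be about three times the volunteers', with similarly low CD8 percentages in both groups. For illustration, 0.02% in volunteers would correspond to about 0.06% in patients. If the volunteers sit near the detection limit, the exact fold difference will be imprecise, but the expected pattern remains a CD4-specific increase.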